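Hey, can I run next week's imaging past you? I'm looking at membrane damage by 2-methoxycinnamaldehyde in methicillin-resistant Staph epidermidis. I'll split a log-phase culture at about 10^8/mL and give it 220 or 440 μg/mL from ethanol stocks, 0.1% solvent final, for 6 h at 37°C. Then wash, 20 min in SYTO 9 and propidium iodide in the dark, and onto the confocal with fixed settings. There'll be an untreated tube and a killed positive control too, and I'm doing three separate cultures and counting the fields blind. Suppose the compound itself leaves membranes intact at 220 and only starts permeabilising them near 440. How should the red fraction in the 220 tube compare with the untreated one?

I'm asking what separates the 220 tube from the untreated one besides the compound. First there's ethanol, which won't cancel if the untreated tube gets none. But 0.1% is only about 17 mM, and making staphylococci leaky takes several percent or more. Growth inhibition also needs far more than you're adding. Matching the solvent in the control is tidy, but I wouldn't expect it to move the count.

Then I wonder about growth. Over six hours, the untreated cells will probably approach stationary phase, while 220 may slow or arrest the others. Any cells dead at the start get diluted by growth in the control but stay in an arrested sample. That would matter if the starting culture were substantially dead, but a healthy log-phase culture should have only a few percent at most. Arrest alone doesn't admit propidium iodide, and since you're scoring a fraction, fewer cells won't in itself mean a redder result. I'd resuspend to similar densities so the dye available per cell matches.

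Could the compound distort the fluorescence? It absorbs mainly in the ultraviolet, away from the usual excitation lines for these dyes, and the wash removes most of it, so I can't see it turning green cells red.

I therefore expect the 220 tube to have about the same low red fraction as the untreated one, with mostly green cells, though possibly fewer of them. Red should start rising at 440, and the killed control should be nearly all red. Green at 220 means intact membranes, whether or not those cells can still divide.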